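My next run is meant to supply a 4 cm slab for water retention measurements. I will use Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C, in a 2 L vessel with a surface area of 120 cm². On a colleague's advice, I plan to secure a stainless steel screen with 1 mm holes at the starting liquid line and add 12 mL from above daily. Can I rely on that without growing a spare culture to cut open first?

Yes, you can. Left floating, a pellicle goes under with as little as 1 mm of added medium a day, and the culture accumulates sheets that never join. A screen at the starting liquid line holds the first pellicle up, and the same feeding then builds one cohesive slab. That is established for your organism, medium and temperature in vessels from 250 mL to 10 L. An early cut is worthwhile when you move to a different strain or different growth conditions, where the outcome is unproven.

Keep the hole size you were given. Cellulose grows into 1 mm openings yet comes away with less loss than from 2 mm openings, while on 0.18 mm mesh it merely rests.

Set the screen at the meniscus when you inoculate, and don't move it afterwards. Begin the 12 mL feeds once the pellicle has formed in it. Growth runs slightly below 1 mm daily, so book about seven weeks and leave room for roughly 5 cm of additions plus an air gap. Skip the spare culture and start the full run.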